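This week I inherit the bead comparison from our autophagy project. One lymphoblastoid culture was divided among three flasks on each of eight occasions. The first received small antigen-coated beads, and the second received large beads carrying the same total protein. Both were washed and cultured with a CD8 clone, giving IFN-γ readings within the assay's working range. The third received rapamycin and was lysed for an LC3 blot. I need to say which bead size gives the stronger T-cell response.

The rapamycin went only into the flask used for the blot. Had those cells gone on to stimulate the clone, I would anticipate lower IFN-γ despite washing, and would need matched peptide controls to separate general suppression from processing. Here, every cell that met a T cell was untreated, so the ordinary paired comparison holds.

I will calculate ln(IFN-γ with small beads / IFN-γ with large beads) for each occasion, test the mean against zero, and report the fold difference with its confidence interval. That answers which size stimulates better.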